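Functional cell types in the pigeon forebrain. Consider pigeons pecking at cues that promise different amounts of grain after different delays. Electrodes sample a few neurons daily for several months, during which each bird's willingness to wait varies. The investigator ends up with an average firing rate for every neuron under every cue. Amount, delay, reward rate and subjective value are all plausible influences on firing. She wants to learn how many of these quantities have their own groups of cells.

Decide how many quantities are encoded separately from which ones fit best. For the count, use prior evidence or regression, admitting variables while each explains at least another 5% of responses.

For their identity, pool sessions with the same cues and similar preferences. Centre responses and candidates, scale them to unit length, and mirror the responses. Obtain partitions U by spherical k-means at several cluster counts, verifying that the data cluster more than category-free simulations do. For each candidate subset, form V by assigning responses to the signed variable with the greatest cosine similarity. Rank subsets of the chosen size by adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with MI denoting mutual information, E[MI] its chance value and H entropy.

Letting the overall maximum choose the size tends to omit variables. Reward rate and subjective value have neighbouring cluster centres, changing patience blurs them, and the chance correction penalises additions. No general correction factor is known, so estimate the loss by simulating known cell types with realistic correlations, noise and drift.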